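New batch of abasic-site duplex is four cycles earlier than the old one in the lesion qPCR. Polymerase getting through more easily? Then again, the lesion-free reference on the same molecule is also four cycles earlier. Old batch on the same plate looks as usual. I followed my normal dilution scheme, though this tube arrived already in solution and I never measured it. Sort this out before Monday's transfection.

My best bet is that I'm adding more template. Four cycles is about 16-fold, and the lesion-free reference moved just as far. The gap between lesion and reference is unchanged, so there's no sign of easier bypass, and the old batch behaving normally clears the reagents and run.

The stock is probably more concentrated than my scheme assumes, so I'll check the label and spec sheet for concentration, volume and units. Then I'll measure A260 against the supplied buffer, using the duplex's extinction coefficient, or use a dsDNA dye assay if it's too dilute. I'll measure the old stock alongside it.

If the stocks match, I probably slipped during dilution or didn't mix after thawing. Either way, I'll make fresh dilutions at matched concentrations and run three tenfold steps of each batch in triplicate with both primer sets. The curves should overlay. If there's too little to measure, I can match the batches by reference Cq, starting with an extra 16-fold dilution. Only a changed gap between lesion and reference would make me ask the vendor about the abasic site.

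For Monday, I'll dose from the measured concentration and remake anything already diluted, since 16 times more DNA could hurt the cells or saturate repair. I'll write the concentration on the tube before aliquoting.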